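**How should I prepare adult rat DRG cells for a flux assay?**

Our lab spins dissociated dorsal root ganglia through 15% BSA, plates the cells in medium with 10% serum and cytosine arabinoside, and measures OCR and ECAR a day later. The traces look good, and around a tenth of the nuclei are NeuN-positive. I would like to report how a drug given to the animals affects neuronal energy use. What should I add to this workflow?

**Best answer**

DRG neurons are enormous beside their companions, which is probably why a tenth of the cells can produce nearly all the OCR and even the ECAR. Purifying on the strength of cell counts may therefore gain nothing while losing large neurons.

Add a washout control instead. Seed duplicate wells on uncoated plastic and, shortly afterwards, flush one set several times with medium. Adjust the timing until most neurons leave and plenty of other cells stay. Run both sets together the next day with the same injections, then count NeuN-negative nuclei and look for leftover neurons, which inflate the estimate.

Using blank-corrected rates, calculate:

Non-neuronal share = (flushed rate / intact rate) × (NeuN-negative count in intact wells / NeuN-negative count in flushed wells).

Do this for each readout, before and after stimulation. If the share is too small to account for your drug effect, stay with your preparation. If it is larger, enrich or describe the results as mixed.

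This rests on little evidence, and glia may behave differently alone. Check drug-treated animals too, especially if the drug activates glia.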